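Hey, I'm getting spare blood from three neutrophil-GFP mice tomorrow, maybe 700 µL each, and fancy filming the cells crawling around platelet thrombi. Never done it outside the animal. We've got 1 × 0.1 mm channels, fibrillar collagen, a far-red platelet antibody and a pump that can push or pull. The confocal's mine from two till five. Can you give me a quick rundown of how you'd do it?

Build the thrombi fast, then slow the flow to let neutrophils land, and keep blood flowing while you film. Volume is your limit, as 1000 s⁻¹ takes 100 µL/min in those channels, so plan one run per mouse.

1. In the morning, coat channels, including spares, with 200 µg/mL collagen for an hour. Block with 1% BSA for 30 minutes and rinse.
2. Collect blood as late as possible into PPACK (about 80 µM) or hirudin, and keep it at room temperature. Heparin is a fallback, though it can reduce selectin binding and crawling. Avoid EDTA.
3. Add the platelet antibody, provided it's nonblocking, at about 1 to 2 µg/mL ten minutes before each run.
4. Prime with buffer, then pull blood from a small inlet reservoir at 100 µL/min for three minutes.
5. Drop to 10 µL/min (100 s⁻¹) and film for 25 minutes. That uses 550 µL altogether, leaving some for dead volume.
6. Use 20×, both colours and three to five slices every 10 to 15 seconds, with low laser power.

Have the stage at 37 °C by two, because cool neutrophils barely crawl, and allow 50 minutes per mouse. If few cells stick, try 5 µL/min or pause for two minutes, then restore flow before filming.

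Avoid switching to buffer for clearer images. Without flowing blood, human neutrophils slow and lose their upstream bias, probably because attractants from growing thrombi fade. Mouse cells may too, which you can check with a final rinse in warm Tyrode's containing calcium and magnesium. If blood is short, trim the fast phase, and finish before the reservoir empties, since air will strip the surface.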